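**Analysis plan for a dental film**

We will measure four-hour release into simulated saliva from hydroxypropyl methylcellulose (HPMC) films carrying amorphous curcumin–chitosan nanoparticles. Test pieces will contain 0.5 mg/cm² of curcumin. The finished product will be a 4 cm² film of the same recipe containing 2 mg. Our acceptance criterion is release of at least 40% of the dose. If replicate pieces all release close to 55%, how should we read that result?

We will read it at face value. Raising the loading of these particles in HPMC can reduce even the absolute mass released, so a lightly loaded test piece cannot vouch for a more heavily loaded product. Here, however, 2 mg over 4 cm² is 0.5 mg/cm², exactly the loading tested, and no extrapolation across loadings is involved. We will report the mean and spread, and multiply the released fraction by the dose, so that 55% corresponds to 1.1 mg per film. On that result, we will conclude that release meets the criterion and keep HPMC.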